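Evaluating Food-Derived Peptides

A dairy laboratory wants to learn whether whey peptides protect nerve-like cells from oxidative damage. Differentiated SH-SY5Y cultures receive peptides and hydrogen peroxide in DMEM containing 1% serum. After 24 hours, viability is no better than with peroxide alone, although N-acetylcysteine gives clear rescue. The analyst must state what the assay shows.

It shows only that no protection was detected in this medium at this injury level. Low-serum DMEM can hide activity visible in Neurobasal, whereas N-acetylcysteine succeeds in both. Repeat with cells switched a day beforehand to serum-free, phenol red-free Neurobasal-A plus 0.4% antioxidant-free B27 and antibiotics, keeping DMEM alongside. Titrate peroxide to matched injury, expecting greater sensitivity in Neurobasal, and add it together with the peptides for 24 hours. The evidence is limited and does not cover peptides, so include 5 µM carnosic acid to check that your assay reveals medium-sensitive protection.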